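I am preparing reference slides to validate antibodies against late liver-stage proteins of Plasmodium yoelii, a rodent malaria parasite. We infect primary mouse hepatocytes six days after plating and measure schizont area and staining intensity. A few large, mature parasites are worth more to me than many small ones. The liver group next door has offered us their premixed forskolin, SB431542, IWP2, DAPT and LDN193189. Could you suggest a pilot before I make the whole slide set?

Ask your neighbors for the separate stocks too. Their premix was designed to hold hepatocytes in a differentiated state, which does not guarantee mature parasites. For P. falciparum, it is a poor choice for both schizont abundance and size, even though three of its constituents are helpful individually.

Lay out wells with serum-free Williams' E and B27 alone, with each compound singly, and with the premix. Your first candidate is 0.5 µM IWP2, since it promotes size and MSP1 expression in falciparum. Watch 10 µM SB431542 for maturation and 5 µM DAPT for size. These are only leads, because both your host and your parasite differ.

Use one cell isolation and one sporozoite preparation per pilot. Renew treatments daily from the day after plating, including after infection. Fix at about two days, as P. yoelii develops much faster than falciparum. Judge area and an established maturation marker separately, and record parasite and host-cell counts.

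Run the pilot at least three times. Accept the premix only if its schizonts are better than those in both the base medium and the best single-compound wells.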